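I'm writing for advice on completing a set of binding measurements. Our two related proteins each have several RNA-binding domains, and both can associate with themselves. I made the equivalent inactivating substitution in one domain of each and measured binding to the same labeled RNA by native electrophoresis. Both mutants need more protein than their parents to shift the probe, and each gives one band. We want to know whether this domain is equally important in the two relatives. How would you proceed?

I would first find out whether either mutation changes how many proteins sit on the RNA. Losing a functional domain can yield a bulkier, slower complex along with poorer binding, probably through multimerization. This can happen in one relative and spare the other, and counting bands won't tell you which.

Begin with each mutant next to its parent, covering subnanomolar to micromolar protein, and look for unexpectedly slow complexes.

Then put most of your effort into gel filtration. Examine all four proteins with RNA at three or more concentrations, from the foot of each binding curve to its plateau. Follow the protein by immunoblot, and inject free RNA and free protein separately. An unchanging peak argues for a defined complex, while upward drift in mass argues for multimers. These sizes are approximate, so take uncertain cases to light scattering.

If each mutant retains its parent's stoichiometry, even as a stable dimer, compute ΔΔG = RT ln[Kd(mutant)/Kd(parent)] for each pair. If either changes, present apparent constants with sizes, and compare the two domains as isolated, verified monomers.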